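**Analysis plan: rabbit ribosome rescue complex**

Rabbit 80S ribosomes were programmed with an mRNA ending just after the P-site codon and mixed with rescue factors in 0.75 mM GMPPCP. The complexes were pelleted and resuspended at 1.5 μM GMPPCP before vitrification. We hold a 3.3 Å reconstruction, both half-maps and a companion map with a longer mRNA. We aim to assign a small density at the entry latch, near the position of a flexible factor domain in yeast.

A quick assignment to the yeast domain could claim a sensing contact where there is only leftover reagent. Because the latch is vacant and was exposed to 0.75 mM GMPPCP, that nucleotide will be our first candidate.

1. We will tabulate reagents at peak concentration and exclude none for dilution. With carried-over volume fraction f, C ≈ 1.5 μM + f × 750 μM.
2. We will size the density against a resolved nucleotide. Domain-sized or chain-linked density will be tested as protein or RNA first.
3. Otherwise, we will fit GMPPCP regardless of GTPase-site occupancy, seeking base stacking and phosphate contacts with basic residues or magnesium. It and competing additives and ions will be refined against one half-map and validated against the other.
4. We will check conservation of the yeast domain itself.
5. We will inspect the companion map at matched resolution, where mRNA should exclude the ligand. Because precedent is tentative, a preparation replacing GMPPCP will provide the direct test.

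A supported fit will be reported as a probable reconstitution artifact, with the assembly concentration and no mechanistic claim. Unresolved density will remain unmodeled.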